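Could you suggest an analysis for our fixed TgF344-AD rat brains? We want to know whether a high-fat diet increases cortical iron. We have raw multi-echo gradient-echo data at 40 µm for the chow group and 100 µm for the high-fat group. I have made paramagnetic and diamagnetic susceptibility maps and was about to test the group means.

Match the resolutions first. In fixed amyloid mouse cortex, coarsening from 30 to 90 µm raises DECOMPOSE-QSM's paramagnetic mean while lowering diamagnetic magnitude. Instead of cancelling together, the components shift in a way that mimics added iron.

Crop the chow group's k-space to 100 µm, keeping the field of view. Redo unwrapping, background removal, per-echo inversion and decomposition with unchanged physical kernel sizes, since averaging maps misses reconstruction bias. Then compare diets at 100 µm. The effect is unconfirmed in rats, so measure it by comparing each chow brain's two reconstructions.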